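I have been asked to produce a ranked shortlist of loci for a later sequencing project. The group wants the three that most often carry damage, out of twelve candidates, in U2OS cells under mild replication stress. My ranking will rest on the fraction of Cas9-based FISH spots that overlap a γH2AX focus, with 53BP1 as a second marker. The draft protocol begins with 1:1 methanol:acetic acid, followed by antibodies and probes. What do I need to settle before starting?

What catches my eye is acetic acid ahead of a histone antibody, in cells with only mild damage. That order erases nearly every γH2AX focus, probably by extracting histones. I would be ranking twelve numbers close to zero, and the sequencing would follow noise. Seeing 53BP1 would not reassure me, since some of its foci outlast the acid.

The main change is therefore to finish staining first. I will fix in prechilled 100% methanol for 5 minutes at −20°C, rinse three times in PBS, and block with 1% BSA for an hour at 37°C. The primaries go on overnight at 4°C, followed by Alexa Fluor 488 and 555 secondaries for an hour at room temperature. After that come 20 minutes at −20°C in fresh, ice-cold 1:1 methanol:glacial acetic acid, three more PBS washes, and FISH. I need no crosslinker for the staining to survive.

Other labs' results are mixed, so I want to see how our own antibodies behave. I will take untreated cells and cells given 1 μM etoposide for 2 hours, and split each among methanol only, acid before antibodies and acid after antibodies. I will compare focus numbers and contrast, then count again after FISH. If both acid arms lose foci, another antibody or a light crosslink after staining might help, and I would need to confirm that the probes still work.

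With staining first, I expect counts mostly like those with methanol only. Contrast in damaged cells will be lower, down to about a third at worst, and γH2AX–53BP1 overlap will read about a quarter less. My thresholds must therefore come from coverslips that have been through everything, and all twelve loci must share one protocol.

I will rewrite the draft with the acid after the secondaries, and rank the loci once the pilot passes.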